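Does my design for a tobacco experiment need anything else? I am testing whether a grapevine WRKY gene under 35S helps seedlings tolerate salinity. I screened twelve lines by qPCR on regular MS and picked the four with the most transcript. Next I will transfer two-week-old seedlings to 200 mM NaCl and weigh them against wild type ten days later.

Add qPCR during the treatment, and reconsider all twelve lines. High 35S expression on MS can collapse under salinity, making an effective gene seem useless. Nobody knows how widespread this is.

Transfer every line and wild type to MS with or without 200 mM NaCl. Sample three independent pools each, early and late in the ten days, and normalize to references verified as stable. Keep the four strongest expressers on salt, reporting their salt-to-control expression ratios beside the weights. If the transcript falls throughout your lines, unchanged weights cannot rule out protection.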